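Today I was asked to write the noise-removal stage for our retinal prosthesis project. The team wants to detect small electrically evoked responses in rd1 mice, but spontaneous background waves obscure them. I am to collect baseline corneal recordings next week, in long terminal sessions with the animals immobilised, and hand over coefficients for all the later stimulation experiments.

My coefficients will inherit whatever the anaesthetic does to those waves. I would normally choose urethane, but it slows the rd1 rhythm to 7-8 Hz and narrows it to about 1 Hz. That tidy notch would miss the rhythm elsewhere. I'll use ketamine/xylazine, expecting 10-15 Hz, as in isolated retina, and a width around 5 Hz. Paralysis and ventilation don't cause the shift, so they can stay, with scheduled top-ups and continuous heart-rate monitoring. The evidence is thin, with nothing from awake mice, so I'll leave the coefficients adjustable and recheck each baseline.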